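# Purifying BAFF 60-mer–atacicept complexes for electron microscopy

His-tagged human BAFF 60-mer mixed with excess atacicept (TACI-Fc) at high concentration precipitates heavily on ice. The precipitate dissolves at room temperature and returns on chilling. If you incubate on ice, spin cold and load the supernatant as usual, expect to recover free atacicept and little or no complex. Keep the pellet and redissolve it in buffer at room temperature instead.

The pellet looks like a failed preparation, but it is not irreversibly crosslinked. Cold triggers the precipitation, although the molecular reason is unknown.

To prepare the complex:

1. Put both proteins in 20 mM HEPES pH 8.2, 130 mM NaCl. Mix about 11 mg atacicept per mg BAFF, at final concentrations near 30 and 3 mg/ml, respectively.
2. Incubate for one hour on ice and centrifuge at 4°C. Set the supernatant aside until you have recovered the complex.
3. Redissolve the pellet in the same buffer at room temperature, and keep it off ice from then on.
4. Run size-exclusion chromatography in that buffer. A Superdex 200 Increase 10/30 column at 0.6 ml/min and room temperature is a workable setup. Collect the early peak, ahead of free atacicept.
5. Dilute to 20 µg/ml, apply 2.5 µl to a grid and stain with 2% (w/v) uranyl formate.

Early elution cannot distinguish single complexes from aggregates, so compare micrographs with BAFF alone. Look for intact, coated particles about 340 Å across, against about 220 Å for bare ones. The yield is not established.

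It is also not established whether the same behavior occurs in dilute mixtures, in PBS, or with other pairs of multivalent ligand and Fc-fusion receptor. For these, check before committing the batch.

Chill a small aliquot for one hour beside each protein alone, then warm it undiluted to room temperature.

- If either protein precipitates alone, adjust its buffer or concentration first.
- If nothing precipitates, load the mixture as usual.
- If warming clears the precipitate, follow the steps above.
- If cloudiness persists, try dilution, more receptor or a monovalent binder.

If you cannot spare an aliquot, keep both fractions from any cold spin, resuspend the pellet in buffer at room temperature, and run whatever dissolves on the column before giving up on the preparation.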